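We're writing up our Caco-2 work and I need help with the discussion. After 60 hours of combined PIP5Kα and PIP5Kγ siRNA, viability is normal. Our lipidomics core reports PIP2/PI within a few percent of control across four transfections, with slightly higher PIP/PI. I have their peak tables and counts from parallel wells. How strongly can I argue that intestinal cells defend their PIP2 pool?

Both readouts are divided by PI, which this knockdown can itself lower despite normal viability. A parallel PIP2 loss would be invisible. Whether Caco-2 cells respond this way needs testing.

From the peak tables, calculate PI over its standard, compare equally seeded wells within each transfection, and consult your counts. Argue for a defended pool only if the confidence interval excludes a consequential PI drop. If it doesn't, normalize standard-corrected PIP2 to counts. Should scatter swamp the answer, write "undetermined" and titrate a pan-PIP5K inhibitor for half an hour, remeasuring PI.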